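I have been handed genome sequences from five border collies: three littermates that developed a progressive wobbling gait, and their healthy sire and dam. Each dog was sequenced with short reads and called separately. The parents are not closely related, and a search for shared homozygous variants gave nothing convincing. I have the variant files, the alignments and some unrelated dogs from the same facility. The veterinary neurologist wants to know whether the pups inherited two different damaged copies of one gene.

My first instinct is to ask for one variant called only in the sire and another called only in the dam. But that stakes the answer on two parental calls. If each is missed independently with probability m, I lose 1 − (1 − m)², roughly 2m, of the true pairs seen in the pups, with no warning. Allowing blank genotypes won't fully protect me, since a carrier can be called homozygous reference, particularly where a repeat confuses alignment.

So the pups should define my list, and the parents should rank and phase it.

1. I'll collect every gene where all three pups share at least two rare heterozygous coding or splice-region variants, whether or not it has a disease association.
2. I'll label each variant as called in sire, dam, both or neither.
3. Pairs with one variant from each parent go on top, but pairs containing a "neither" stay. The same mutation hardly arises independently in three pups. A missed call, shared artifact or mosaic parent is far likelier.
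4. For every "neither", I'll open all five alignments, however confident the genotypes look, and compare alternate reads, depth, strand balance and nearby indels. A parent whose reads resemble the pups' is probably a carrier. Thin coverage settles nothing, and the same signal in unrelated dogs suggests an artifact.
5. I'll reject a pair on inheritance only with support from the reads, such as a healthy parent clearly carrying both variants, assuming full penetrance. One database homozygote beside a repeat won't disqualify it either.
6. Survivors get Sanger sequencing in all five dogs, plus RNA testing for suspected splice effects.

I expect extra artifacts and pairs on the same chromosome copy. Deletions need their own search, and alleles missed in the pups stay lost. Evidence on how often parents are miscalled is thin, so I'll count well-supported "neither" variants inside and outside repeats in these dogs.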